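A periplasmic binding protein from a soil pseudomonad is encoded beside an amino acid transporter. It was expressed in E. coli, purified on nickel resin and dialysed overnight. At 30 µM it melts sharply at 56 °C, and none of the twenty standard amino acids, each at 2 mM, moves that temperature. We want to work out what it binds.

Dialyse against four successive buffer changes, stirring vigorously, then retest those twenty amino acids. The reason begins in the host, where the protein can capture its ligand. During dialysis only unbound ligand escapes. Since KD = [empty protein][free ligand]/[complex], the unbound fraction is KD/(KD + [empty protein]). With a KD of 0.1 µM and 15 µM empty protein, removal slows about 150-fold. One dialysis can therefore leave even the control loaded. Although equilibrium theory predicts a shift regardless, unresponsive protein can shift roughly 10 °C once stripped. Until then, exclude no candidate.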